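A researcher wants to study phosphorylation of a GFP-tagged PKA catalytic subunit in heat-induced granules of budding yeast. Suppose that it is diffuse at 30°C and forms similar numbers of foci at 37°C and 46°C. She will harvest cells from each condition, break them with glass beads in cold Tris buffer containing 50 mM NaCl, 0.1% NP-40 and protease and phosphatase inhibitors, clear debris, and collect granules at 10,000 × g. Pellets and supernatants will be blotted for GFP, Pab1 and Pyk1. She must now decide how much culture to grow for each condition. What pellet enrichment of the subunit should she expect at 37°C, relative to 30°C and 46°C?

Similar numbers of foci show that the subunit clusters at both temperatures, but they do not show how much protein each focus holds or whether it will survive extraction. To appear in the pellet, a focus must withstand bead beating, dilution into cold detergent buffer and the clearing spin, and still be large enough to sediment at 10,000 × g.

At 46°C, yeast forms stable, aggregate-like stress granules containing Pab1, which generally survive lysis and sediment readily. Some may be lost with the debris, but clear enrichment of an associated subunit is a reasonable expectation. At 37°C, the stress is mild and bulk protein aggregation is much weaker. Foci formed there are more likely to be dynamic assemblies held by weak interactions and dependent on the high concentrations inside the cell. Once diluted, they can release the subunit into the supernatant, while small surviving particles may also fail to pellet. The low salt and mild detergent help somewhat, but neither they nor the inhibitors prevent dissociation on dilution.

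The controls would not fully expose this loss. Pyk1 mainly reports cytosolic carryover, and Pab1 reports its own sedimentation, so neither establishes that the subunit's foci stayed intact. A weak GFP signal in the pellet would therefore be compatible with real foci in the cells. Growing more culture would raise the background along with the signal, without improving enrichment.

The expectation at 37°C is thus little or no enrichment above the 30°C baseline, and much less than at 46°C. This is likely rather than certain, since the stability of these particular foci is inferred. Before choosing culture volumes, she should run a small pilot at all three temperatures, with and without brief formaldehyde crosslinking before harvest, and scale the 37°C culture from the measured recovery only if it exceeds the matching 30°C control.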